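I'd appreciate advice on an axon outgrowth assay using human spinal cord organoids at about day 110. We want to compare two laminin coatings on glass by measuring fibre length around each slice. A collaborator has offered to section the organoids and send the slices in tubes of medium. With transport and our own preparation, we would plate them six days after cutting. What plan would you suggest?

Ask for whole organoids and section them yourself. Mature brain organoid slices attach when fresh, but fail to attach to coated glass in microfluidic chips after days of floating. This has not been established for spinal cord tissue, but a similar loss would leave you nothing to measure on either coating.

On plating day, cut 200–250 µm slices, rest them in the incubator for 1–3 hours, and divide them between the coatings. Tolerate some central necrosis and keep any living rings.

If receiving cut tissue would be much easier, try the delay first with several organoids from one batch. Slice half and float those slices for six days, then cut the others on plating day. Plate about ten slices per group identically, on one coating. Count those attached after the day-two medium change and examine outgrowth on day four.

If both groups attach and sprout well, six days is acceptable. If both fail, check coating, handling and tissue health, and repeat. If the stored slices do clearly worse, cut in-house on the day.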